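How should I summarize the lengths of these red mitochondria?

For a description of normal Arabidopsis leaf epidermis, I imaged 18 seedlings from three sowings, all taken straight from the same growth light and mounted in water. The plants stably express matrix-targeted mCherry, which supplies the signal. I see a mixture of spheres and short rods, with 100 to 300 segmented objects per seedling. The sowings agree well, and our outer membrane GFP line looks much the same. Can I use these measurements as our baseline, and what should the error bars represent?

Yes, use them as your baseline, with error bars calculated across seedlings.

Red mitochondrial images deserve a second look when the signal comes from MitoTracker Red, which can make Arabidopsis mitochondria appear larger and more elongated in every batch alike. Your signal comes from a stably expressed protein, and the seedlings went straight into water. There was no staining step to introduce that bias, so you have no need for a mock-staining experiment or a correction. Reporters can affect shape too, but your differently targeted line already provides the usual cross-check.

You can proceed with an ordinary summary.

1. Verify the pixel calibration and apply the same segmentation procedure to all images. Inspect some overlays to make sure touching mitochondria have not been merged.

2. Apply fixed exclusion rules for damaged cells, objects cut by the image edge and objects blurred by movement. Keep only epidermal cells, leaving out any mesophyll at the bottom of a stack.

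3. Extract length, area and aspect ratio for each object. For spheres and short rods, the major axis is a reasonable length, and aspect ratio is the major axis divided by the minor axis.

4. Calculate the median of each measure for every seedling. Mitochondria within one plant are not independent replicates, so your sample size is 18.

5. Report the mean of those medians. Its 95% confidence interval is mean ± 2.11 × s / √18, where s is the standard deviation of the medians and 2.11 is the t value for 17 degrees of freedom.

6. Plot all 18 values, colored by sowing, and add a length histogram to show the range of shapes.

In the legend, state the reporter, plant age, cell layer and growth light. You can then present the result as normal epidermal morphology under those conditions.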